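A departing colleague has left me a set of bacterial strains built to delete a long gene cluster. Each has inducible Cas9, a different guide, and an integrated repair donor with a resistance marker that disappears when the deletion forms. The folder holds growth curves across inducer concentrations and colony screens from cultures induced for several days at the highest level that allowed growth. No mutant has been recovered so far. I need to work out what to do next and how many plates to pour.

The first thing to change is the induction. Those curves tell me what cells tolerate when Cas9 is made continuously, yet I only need them to survive about one generation of it. The mild dose may have left Cas9 limiting, making usable guides look dead. I will try a strong pulse before changing guides or their promoter.

1. I will read off the concentration that arrests growth and multiply it by about five, checking that the Cas9-free parent tolerates more than that. I will also choose a lower and a higher pulse within that tolerance, plus uninduced and mildly induced controls.

2. I will grow the strains with selection and without inducer.

3. I will wash the cells and induce them in fresh medium for one normal doubling time. The donor's antibiotic stays out from here on, since it would kill the cells I want.

4. I will plate dilutions without inducer, using soft agar if the organism needs it, and allow time for colonies to recover. Their counts will give me survival.

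5. I will patch colonies with and without the antibiotic. A 95% chance of finding a deletion at frequency p takes about 3/p colonies, so I need plates for 300 per guide and condition to detect 1%.

6. I will confirm sensitive colonies by PCR from outside the homology arms and by sequencing.

7. I will adopt the dose with the best confirmed frequency that still leaves enough colonies. Finding none among n means only that the frequency is below about 3/n under that condition.

The evidence behind pulsing is slight, so my controls must show whether it helps here. I would not expect it to if the inducer itself is toxic, the promoter is already saturated, or repair is limiting. Some guides may fail regardless. If I then replace them, predicted spacer pairing energy will serve only to break ties.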